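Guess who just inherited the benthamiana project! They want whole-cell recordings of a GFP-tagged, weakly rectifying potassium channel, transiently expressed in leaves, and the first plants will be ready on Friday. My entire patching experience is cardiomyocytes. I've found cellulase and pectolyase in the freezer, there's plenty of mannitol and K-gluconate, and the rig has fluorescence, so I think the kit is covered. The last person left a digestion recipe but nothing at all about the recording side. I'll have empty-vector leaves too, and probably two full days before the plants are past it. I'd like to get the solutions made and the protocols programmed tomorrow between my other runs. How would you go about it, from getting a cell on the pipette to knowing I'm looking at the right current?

I'd patch moderately fluorescent mesophyll protoplasts two to three days after infiltration. A weak rectifier looks much like leak, so build the experiment around potassium selectivity and block.

For the bath, start with (in mM) 50 K-gluconate, 10 CaCl₂, 2 MgCl₂ and 10 MES, pH 5.8 with Tris. Also make a version with 10 K-gluconate and another with 10 CsCl added. For the pipette, use 120 K-gluconate, 2 MgCl₂, 5 EGTA, 2 MgATP (added fresh) and 10 HEPES, pH 7.2. Use mannitol to match the baths to your digest, usually around 500 mOsm, and make the internal about 20 higher. Filter everything, prepare a KCl agar bridge and calculate the junction potentials.

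On Friday, digest the brightest leaf areas, wash twice at 100 g and keep the cells on ice. Let an aliquot settle on clean glass for ten minutes, then choose round cells with a green rim, using a bandpass filter to exclude chlorophyll. Approach with a polished 5 to 8 MΩ pipette under slight positive pressure, release, and suck gently. Sealing can take minutes longer than in myocytes. Wait for a gigaohm, break in with a suction pulse or zap, and allow five minutes for dialysis. If nothing seals, suspect residual wall and digest a little longer.

Hold near the potassium equilibrium potential, about −20 mV here, to minimise standing current. Program 1.5 second steps from +60 to −160 mV in 20 mV decrements, ten seconds apart, plus a ramp for solution changes. Turn P/N subtraction off, since it would remove your instantaneous current.

You're looking for a current that reverses near −20 mV, shifts about 40 mV negative in 10 mM potassium, shows reversible inward block by caesium and is much smaller in empty-vector cells. Try barium if caesium does little. Expect a slow native outward rectifier in both groups, so compare at negative voltages. Practise on empty-vector cells first, then alternate groups, and digest afresh on day two.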